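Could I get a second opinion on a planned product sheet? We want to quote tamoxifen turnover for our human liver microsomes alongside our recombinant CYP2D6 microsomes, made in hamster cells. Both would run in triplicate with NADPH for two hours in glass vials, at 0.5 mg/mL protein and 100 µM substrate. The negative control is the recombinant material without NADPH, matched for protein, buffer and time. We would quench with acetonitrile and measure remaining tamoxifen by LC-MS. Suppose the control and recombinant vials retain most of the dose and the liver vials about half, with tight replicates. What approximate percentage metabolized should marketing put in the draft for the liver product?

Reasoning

Half the dose sounds like 50% metabolized, so let me see what rate that requires. Each millilitre holds 100 nmol of tamoxifen and 0.5 mg of protein. Removing 50 nmol in 120 minutes means about 830 pmol per minute per milligram, sustained throughout.

Liver microsomes contain roughly 300 to 500 pmol of total P450 per milligram, only part of which handles tamoxifen. I'd expect its main route, N-demethylation, to run at tens to a few hundred pmol per minute per milligram, with hydroxylation and N-oxidation adding some. A total of 100 to 300 would consume 6 to 18% of the dose, and activity usually fades over two hours. Liver beating CYP2D6 alone is reasonable, since it also has CYP3A, but this much loss looks several times too large.

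Where else could it go? Tamoxifen is very lipophilic, and 100 µM far exceeds its solubility in neutral buffer. Most will be associated with membranes, precipitated or on surfaces. Glass reduces some adsorption, and acetonitrile should recover much of the bound drug, but recovery can still depend on how the membranes aggregate, settle and extract. Their lipids can also suppress the LC-MS signal.

The control would cover this only if both preparations behaved alike. Equal protein doesn't make human liver and hamster cell membranes equal in lipid content or composition. Good recovery from the recombinant material argues against general chemical breakdown, but says little about recovery from liver. Tight triplicates don't help, because such a bias would repeat.

I'd give marketing no percentage yet. My expectation is that true turnover is nearer 10% than 50%, with much of the gap reflecting recovery or measurement. I'm fairly confident that 50% overstates it, but my estimate isn't printable either. Add liver microsomes without NADPH, handled identically for two hours, and quantify the main metabolites against standards. Then quote the NADPH-dependent turnover that those products support.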